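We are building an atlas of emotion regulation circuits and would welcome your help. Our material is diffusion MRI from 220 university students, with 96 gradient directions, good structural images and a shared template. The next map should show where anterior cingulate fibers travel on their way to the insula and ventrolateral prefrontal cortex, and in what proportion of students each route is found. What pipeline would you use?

The usual pipeline tracks through unmodified orientation distributions, which often loses these pathways because stronger anterior–posterior bundles redirect streamlines in deep frontal white matter.

Run it as a baseline. If the routes are sparse and those bundles dominate, sample the aligned distributions along shared directions. Within the crossing region, divide each student's amplitude by the between-student standard deviation for that voxel and direction, boosting weak orientations that recur consistently. Track again in native space, keeping your settings.

Verify against tracer anatomy and publish both maps. Support is preliminary, and the benefit with multi-tissue deconvolution is unknown.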